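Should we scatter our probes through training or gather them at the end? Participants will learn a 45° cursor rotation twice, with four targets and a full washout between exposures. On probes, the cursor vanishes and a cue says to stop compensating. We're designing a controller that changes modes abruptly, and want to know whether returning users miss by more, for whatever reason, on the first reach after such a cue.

Scatter them. Relying on a cue to turn something off would ordinarily make me hesitate, because suppression is often partial, and the remainder gets credited to another process. In relearning experiments, people recall their aiming strategy early, and part of it probably enters the probes. That can look like faster implicit adaptation when there is none, which is why such claims need aim reports or a cursor clamped to a fixed path.

But that mistake requires attributing the miss to one source, and you want the whole miss. Leftover aiming may well occur, and it would send a real user off course too.

Use the same probe positions in both exposures, compare each person's errors, and report the difference as error after a cued switch.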